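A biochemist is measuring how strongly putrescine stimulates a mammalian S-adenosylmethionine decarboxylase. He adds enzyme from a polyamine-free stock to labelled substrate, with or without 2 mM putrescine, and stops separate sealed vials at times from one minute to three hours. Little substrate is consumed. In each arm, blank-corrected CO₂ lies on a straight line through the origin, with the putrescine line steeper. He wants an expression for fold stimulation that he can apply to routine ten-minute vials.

Let the basal rate be b and the fully stimulated rate be s. Product is the integral of rate, so the control yields P₋(t) = bt. If stimulation develops exponentially with time constant τ, the treated vial yields

P₊(t) = st − (s − b)τ[1 − exp(−t/τ)].

The subtracted term is product forgone while the enzyme activates. An appreciable τ makes the curve bend upward, and its eventual straight portion extrapolates to below the origin. Early ratios then underestimate s/b. Such a delay appears to affect the Trypanosoma brucei enzyme, which is why its treated and control samples get roughly two hours at 37°C ahead of substrate.

This mammalian preparation gives a line through the origin from the first minute to the third hour. The forgone product is therefore negligible, and the expression reduces to P₊(t) = st. It follows that

fold stimulation = s/b = P₊(10 min)/P₋(10 min).

He can keep starting reactions with enzyme, subtract the blank from each ten-minute vial, and divide the treated value by the control.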